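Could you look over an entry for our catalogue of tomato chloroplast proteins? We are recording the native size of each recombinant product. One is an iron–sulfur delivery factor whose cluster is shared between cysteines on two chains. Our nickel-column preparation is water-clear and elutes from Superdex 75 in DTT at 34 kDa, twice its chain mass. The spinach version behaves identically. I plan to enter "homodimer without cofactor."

Leave that entry open. A colorless metal such as zinc could be joining the cluster cysteines in both preparations, even in DTT.

Soak the protein in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, overnight at room temperature, then rerun it against untreated material at equal concentration. Also size a folded mutant with alanines replacing those cysteines. Finally, remove the chelator and rebuild the cluster anaerobically. If stripping and mutation give monomers, and only wild type regains a colored dimer, enter "monomer, dimerizes on cluster binding." Precedent is slim, so check the suspected metal by elemental analysis.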